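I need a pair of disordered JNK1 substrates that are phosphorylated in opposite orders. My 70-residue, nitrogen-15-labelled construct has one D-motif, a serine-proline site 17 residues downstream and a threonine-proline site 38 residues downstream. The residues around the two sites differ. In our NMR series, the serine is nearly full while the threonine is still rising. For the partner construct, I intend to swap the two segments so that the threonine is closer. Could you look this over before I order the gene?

That swap will probably leave the same serine reacting first. Your near site is also your serine, so the data cannot separate distance from sequence. For JNK1, acceptor identity and flanks dominate across roughly 13 to 43 residues downstream. Your swap may change which position fills first, but only because the fast sequence travels there. To control the order deliberately, do the following.

1. Keep the sites at 17 and 38, each followed by proline. Avoid upstream positions, which react very slowly and may not finish.

2. Give both sites the same flanks. This matters because a favourable context can let a threonine outrun a serine.

3. Order one gene with serine at 17 and threonine at 38, and another with only those two acceptors exchanged. Expect the serine to lead in each.

4. Assign the peaks using single alanine mutants, collect replicate time courses, and fit each site to p(t) = 1 − exp(−kt). Confirm that both approach completion. The slow one needs about 3/k_slow to reach 95%.

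5. Calculate r = k_fast/k_slow for each construct, since the serine advantage is not fixed. When the early site is 90% full, late-site occupancy is 1 − 0.1^(1/r), or 68% at r = 2 and 21% at r = 10.

6. Look for lag phases and for altered rates in the alanine mutants. If neither appears, treat the sites as independent, with a fraction r/(1 + r) of molecules modified at the fast site first.

7. If the order fails to reverse, suspect remaining flank bias. Extend the matched region, or move each acceptor together with its flanks.

The support comes largely from one scaffold, other labs report mixed results, and clean reversal with matched flanks still needs testing. Check the distance assumption in your protein by moving only the D-motif, keeping both sites within the range.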